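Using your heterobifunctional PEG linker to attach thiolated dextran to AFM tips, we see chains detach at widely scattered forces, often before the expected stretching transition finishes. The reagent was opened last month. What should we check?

My best bet is that the chains are adsorbed rather than covalently attached. Native dextran goes through its transition at roughly 700 to 900 pN, and a covalent tether should usually survive beyond 1 nN. Assuming your linker is NHS-PEG-maleimide, check these in order:

1. The NHS ester may have hydrolysed, which can happen within a month if moisture gets in. Dissolve a little in pH 7 phosphate buffer and immediately compare absorbance at 260 nm before and after adding dilute NaOH. Active ester gives a clear rise. If yours doesn't, replace it, and store dry aliquots under argon at −20 °C, warming them fully before opening.

2. The dextran thiols may have oxidised, so check them with Ellman's reagent. If they are low, treat with 5 mM TCEP for 30 minutes and desalt thoroughly, because TCEP also consumes maleimide.

3. The other end may be letting go. If the dextran only adsorbs to the substrate, scattered detachment is expected even with perfect tips. Try a 1 to 2 second dwell at about 1 nN, or anchor that end covalently.

4. The maleimide may be hydrolysing during preparation. Apply freshly dissolved linker for 30 to 60 minutes, rinse, and add dextran immediately at pH 6.5 to 7.2 with 1 mM EDTA for 1 to 2 hours. Keep Tris out of the NHS step and DTT out of both.

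5. The aminosilane may be peeling. Use fresh silane on freshly cleaned tips, rinse well, and cure at 80 °C for 30 minutes.

The quickest way to separate these is to run both solution assays, then compare normal tips with tips whose maleimides were blocked with cysteine before adding dextran. Similar results suggest you are seeing adsorption. If tethers are initially good but vanish within a few pulls, suspect the silane.

As a fallback, bind the thiolated dextran directly to clean gold and pick it up with a bare tip. Hits will be rarer, but some should show the complete transition.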